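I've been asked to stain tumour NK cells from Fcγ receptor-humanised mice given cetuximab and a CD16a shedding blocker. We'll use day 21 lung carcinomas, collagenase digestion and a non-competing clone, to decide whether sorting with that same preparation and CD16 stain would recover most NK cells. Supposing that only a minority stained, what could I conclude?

This is one reading of a level with several inputs and outputs, so it could misrepresent any one of them. A drug-mimicking metabolite, for example, can dwindle inside cells, possibly through export, and be overlooked. Likewise, tumour CD16a can fall despite effective blockade, probably through processes other than cleavage, which is why proof of blockade comes from rescue on blood NK cells.

But that error requires an inference from level to process, and I'm making none. The sorter will see exactly the stain that I see. Internalisation may well be lowering it, but a negative cell is missed whatever made it negative.

I could conclude that a CD16 sort would lose most of these NK cells. I'll stain the tumours as planned, gate live CD45⁺CD3⁻NK1.1⁺ singlets, set the threshold with a fluorescence-minus-one control and report the positive fraction.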